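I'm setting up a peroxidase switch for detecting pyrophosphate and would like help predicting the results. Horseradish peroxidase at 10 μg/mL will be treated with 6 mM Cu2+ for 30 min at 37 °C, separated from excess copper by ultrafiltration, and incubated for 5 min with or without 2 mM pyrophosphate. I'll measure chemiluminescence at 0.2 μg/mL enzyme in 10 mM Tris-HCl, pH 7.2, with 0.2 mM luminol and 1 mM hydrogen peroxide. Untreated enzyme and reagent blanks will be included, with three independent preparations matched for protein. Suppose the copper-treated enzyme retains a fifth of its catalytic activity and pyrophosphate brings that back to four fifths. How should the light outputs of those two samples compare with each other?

The usual luminol assay was developed with native peroxidase in mildly alkaline solution. It relies on the enzyme being the only significant catalyst, on substrates remaining in excess, and on each turnover having a similar chance of producing light. Your samples differ in having seen copper and pyrophosphate, and in being read near neutrality.

Copper is the main thing to consider, because it can catalyse luminol oxidation itself, and pyrophosphate could alter that background by binding it. Your reagent blanks would miss copper arriving with the enzyme. However, ultrafiltration removes most of it, and you then dilute about fiftyfold. If 1% remained, the assay would contain roughly 1 μM copper in 10 mM Tris, which complexes it. Copper-driven emission is strongest in alkaline solution and should be weak at pH 7.2. To pull a fourfold difference down to twofold, a shared background would have to be twice the inhibited enzyme's signal, which is unlikely with about 5 nM peroxidase present. The roughly 40 μM pyrophosphate carried over is also too little to shift the buffer appreciably.

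The other question is whether light still tracks activity. Emission at pH 7.2 is much dimmer than at the optimum, but that penalty applies to both samples, and this much enzyme should be readily measurable in a luminometer. At a rough few turnovers per second, you will consume only around a micromolar of luminol per minute out of 200 μM, so the more active sample will not run short during an early reading. The radical chemistry can bend the response somewhat, but you are comparing a modest activity range under the same conditions.

Expect the pyrophosphate-treated sample to give roughly four times the blank-corrected light of the copper-only sample, at about 80% and 20% of the untreated enzyme respectively. Read both over the same short interval after adding peroxide.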